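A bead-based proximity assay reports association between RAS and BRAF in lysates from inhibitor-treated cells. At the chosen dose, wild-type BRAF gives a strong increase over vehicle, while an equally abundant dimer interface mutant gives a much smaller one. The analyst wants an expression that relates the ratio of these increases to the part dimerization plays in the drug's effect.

Approximate each increase as S = A × D/(D + K), where D is free drug, K its apparent dissociation constant and A the response at saturation. Then

Smut/Swt = (Amut/Awt) × (D + Kwt)/(D + Kmut).

Only the first factor addresses mechanism, yet interface mutations can also raise K. If K rises fivefold and D = Kwt, the signal falls to one third with A unchanged.

Therefore measure each compound's binding to both purified proteins, for example by tracer displacement. Compare responses at confirmed equal cellular occupancy, after verifying that mutant dimers are absent.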